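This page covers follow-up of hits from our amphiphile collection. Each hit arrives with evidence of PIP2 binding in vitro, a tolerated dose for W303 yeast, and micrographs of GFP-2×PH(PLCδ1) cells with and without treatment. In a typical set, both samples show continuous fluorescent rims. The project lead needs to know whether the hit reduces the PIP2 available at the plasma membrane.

1. Record unchanged rims as inconclusive. The probe binds tightly and probably outcompetes many compounds at normal PIP2 levels.
2. Introduce galactose-inducible myristoylated PI3K p110α to consume part of the pool. Include kinase-dead p110α to control for expression. Avoid the CAAX version, which leaves too little labeling.
3. Induce raffinose cultures with 2% galactose for five hours, with and without the hit. **Adjust induction until active enzyme alone gives intermediate labeling**, because this is what makes displacement detectable.
4. Determine the percentage of rimmed cells, counting over 100 per condition in at least three experiments. Sequestration predicts a larger untreated-minus-treated difference with active enzyme. Log puncta separately, as they do not establish specificity.
5. Spot probe-free strains on glucose and galactose at the tolerated dose. Soluble p110α, harmless by itself, should increase inhibition relative to kinase-dead enzyme. Compare within one medium, since sugar can alter toxicity. Congo red should show no such effect.
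6. Measure total PIP2 before reporting sequestration, because depletion looks similar. Require imaging and growth to agree, since this procedure rests on neomycin alone.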